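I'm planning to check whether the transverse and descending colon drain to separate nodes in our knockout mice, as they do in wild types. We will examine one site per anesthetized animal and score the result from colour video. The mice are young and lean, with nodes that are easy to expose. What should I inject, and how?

Fat hiding the nodes is the common worry, but your lean animals spare you that.

Consider instead that your picture of the anatomy will also be a picture of how the injected substance behaves. One that wanders adds connections, and one that lodges removes them. In a mutant, either artefact is easily taken for a phenotype.

In mouse gut, 2% Evans or Chicago blue spreads enough to make separate territories seem merged. India ink and graphite form a neat deposit with no visible drainage, which you might report as defective lymphatics.

Choose Chinese calligraphy ink, such as AMI. For reasons still unknown, it differs from those other black pigments, staying local while reaching the node in seconds. Validate it as supplied in wild-type ileum, looking for a confined spot and a dark lymphatic and node inside a minute.

Then move to the colon in both genotypes. Begin filming, inject 10 µl beneath the serosa through a horizontal 29G needle, bevel up, and score at one minute. In wild types, the transverse colon should mark the smaller colonic node and the descending colon the caudal node. Confirm that before interpreting any knockout.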